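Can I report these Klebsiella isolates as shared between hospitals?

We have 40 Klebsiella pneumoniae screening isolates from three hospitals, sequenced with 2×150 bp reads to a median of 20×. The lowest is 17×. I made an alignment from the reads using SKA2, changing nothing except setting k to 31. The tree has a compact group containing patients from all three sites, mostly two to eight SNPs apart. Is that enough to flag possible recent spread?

It is not enough yet. With default settings at 20×, your alignment may contain fewer than half the real SNPs, which could by itself produce that compact group.

The cause is `--min-count`, which defaults to 5 to exclude sequencing errors. Coverage of k-mers is at most depth × (L−k+1)/L, where L is read length, so your 20× becomes 16× at best. The strict quality filter then drops every k-mer with a base below Q20. A site must still reach five copies in most isolates to enter a filtered alignment, and many fail without any warning.

Here is what I would do.

1. Run `ska cov` with k=31 on a range of samples, including the 17× one. It fits the histogram to w·Poisson(1) + (1−w)·Poisson(c), with w the error fraction and c the true k-mer coverage.
2. Look at the fit. The proposed cutoff is the first count where real k-mers outweigh errors. That is cautious, and the histogram's trough is a more sensitive option for shallow data.
3. Go back to the reads and run `ska build` with your chosen `--min-count`. I would expect 3. This is the change that matters most, and it should bring recall to around 90%.
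4. Use `ska nk` to compare each isolate's split k-mer total with a genome of about 5.5 Mb. Too few points to dropout, and too many to errors or contamination.
5. Recalculate the distances, check missing sites for each pair, and follow the three-hospital group across thresholds. If it remains unstable, get more reads or confirm it with mapping or assemblies.

Do not simply scale up the old distances, since individual pairs need not lose the same share as the whole alignment. State the depth and threshold in your report, and leave room for some missed SNPs and the odd false one. Variants in repeats or within 15 bases of another variant will not be rescued by this change.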